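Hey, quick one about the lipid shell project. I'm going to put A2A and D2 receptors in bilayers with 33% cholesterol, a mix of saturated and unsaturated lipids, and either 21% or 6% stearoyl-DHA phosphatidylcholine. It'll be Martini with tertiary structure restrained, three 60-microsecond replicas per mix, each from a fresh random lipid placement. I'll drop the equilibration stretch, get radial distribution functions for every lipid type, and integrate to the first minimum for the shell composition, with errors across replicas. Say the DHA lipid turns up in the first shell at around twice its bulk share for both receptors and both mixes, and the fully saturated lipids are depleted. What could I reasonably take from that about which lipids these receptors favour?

My first thought is whether the coarse-grained model could invent this preference. Martini represents a DHA chain with a few beads, so it loses detailed torsions and side-chain packing, and the restraints stop the receptor from fully adapting. But it keeps the features most likely to drive the sorting: a flexible polyunsaturated chain accommodates a rough helical surface easily, whereas saturated chains pack well with cholesterol away from the protein. A twofold enrichment corresponds to roughly one kT, so parameter errors could noticeably change its size. To erase it, though, they would have to account for the whole contrast between chain types, whose direction has a sound physical basis and fits the known affinity of DHA chains for rhodopsin. I would treat the number as model-dependent and the direction as credible.

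I also wonder whether the shell could simply remember its starting arrangement, especially with only 6% DHA lipid and plenty of cholesterol. That would require lipids to stay put for much of the 60 microseconds. Most shell lipids in fluid Martini membranes exchange on roughly microsecond or shorter timescales, so there should be many turnovers. Independent random placements would also have no reason to produce the same enrichment around both receptors in both mixes.

So I would take the result as it reads: in these simulated bilayers, both A2A and D2 preferentially surround themselves with stearoyl-DHA phosphatidylcholine at the expense of fully saturated lipids, and they do so even when it is scarce. Twice the bulk share means about 42% and 12% of the shell, provided shell and bulk are counted on the same basis, so it need not be the majority lipid. That supports preferential solvation, including any contribution from saturated lipids favouring cholesterol, and is a reasonable prediction for real membranes of similar composition. It doesn't by itself establish specific binding sites or an effect on signalling.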